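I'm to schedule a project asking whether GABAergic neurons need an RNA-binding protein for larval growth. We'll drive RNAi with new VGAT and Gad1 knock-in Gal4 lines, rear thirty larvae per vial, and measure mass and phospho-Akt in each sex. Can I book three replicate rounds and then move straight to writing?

Crowding is the obvious threat to weights, but fixed density covers it.

What the timetable does assume is that untested labels select only their namesakes. Identity markers are often shared, and replication just repeats the misattribution. I'm reminded of LysM-EGFP mice, where brightness distinguishes two immune cell types in health but largely fails in the Listeria-infected spleen.

With the common larval lines, VGAT-Gal4 and Gad1-Gal4 mark different, partly GABA-negative sets, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). If our knock-ins behave similarly, I could report two unrelated effects as one GABAergic function. I don't know that they do.

So I'll book reporter staining for GABA and Ilp2 first, covering the stage when growth diverges. Ilp2-Gal4 knockdown goes into every round, whatever phospho-Akt shows. I'll start building Ilp2-LexA, LexAop-Gal80 stocks now, and reserve time before writing to subtract IPCs from any driver that labels them, confirm reporter loss and reweigh.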